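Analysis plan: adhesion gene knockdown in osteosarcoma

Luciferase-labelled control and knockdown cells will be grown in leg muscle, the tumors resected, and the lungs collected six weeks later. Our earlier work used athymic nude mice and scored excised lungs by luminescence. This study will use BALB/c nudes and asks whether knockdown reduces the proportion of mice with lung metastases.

The primary endpoint will be histological incidence, because a new host may develop metastases just as often yet keep them too small to image. Every lung, including dark ones, will be fixed and examined in evenly spaced hematoxylin and eosin sections. Group sizes will be calculated from histological incidence in about ten untreated BALB/c nudes, since extra mice cannot rescue an undetectable signal. Evidence for this strain effect is limited and varies between laboratories, so the pilot will also check what fraction of histology-positive lungs are luminescent.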